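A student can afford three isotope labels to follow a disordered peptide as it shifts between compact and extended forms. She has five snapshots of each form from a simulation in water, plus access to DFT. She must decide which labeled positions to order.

**Which solvent model should guide her order?**

She should use continuum alone. Its amide proton offset largely cancels between forms, whereas five frozen water arrangements add scatter that can hide most useful positions.

**Can she shortlist by atom type?**

No, type is a poor guide. She should screen every nucleus, starting with cheap empirical predictors, which can discriminate as well as DFT. Promising positions have means over 3.29 pooled standard deviations apart.

**What should she check before buying?**

Evidence is mixed, so she should compare several residues' scatter with and without waters.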